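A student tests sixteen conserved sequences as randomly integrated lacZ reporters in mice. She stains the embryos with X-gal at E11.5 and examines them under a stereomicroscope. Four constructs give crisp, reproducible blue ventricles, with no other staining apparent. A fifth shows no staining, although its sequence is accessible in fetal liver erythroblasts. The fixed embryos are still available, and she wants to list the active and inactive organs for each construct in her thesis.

**1. The usual approach is to score intact embryos and section only doubtful ones. What is its flaw?**

An embryo can look unambiguous and still contain liver stain. The likely, though untested, reason is that the liver is naturally coloured and lies just below the heart. Her liver negatives therefore remain "not detected in whole mount" until sectioned.

**2. Which constructs should she examine first, and how?**

She should take the four heart positives and the liver-accessible fifth, although accessibility alone proves nothing. Processing must exclude xylene, which can dissolve the stain. Starting from 70% ethanol, she uses 20-minute baths of 80%, 95% and three changes of 100% ethanol, followed by paraffin:alcohol at 50:50, 80:20, 90:10 and 100:0. She then views 5 µm sections spanning both organs, with and without haematoxylin and eosin.

**3. What would establish liver activity?**

Blue must appear within liver cells, which include erythroblasts, on at least two sections in each of three independent embryos. A nontransgenic liver should lack it. Before trusting a negative, she must verify that previously visible stain survived processing.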